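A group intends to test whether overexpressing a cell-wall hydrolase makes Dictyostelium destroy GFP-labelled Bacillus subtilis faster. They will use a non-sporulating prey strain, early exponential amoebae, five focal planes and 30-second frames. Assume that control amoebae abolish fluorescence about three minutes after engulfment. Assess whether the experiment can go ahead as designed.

Model answer: The design asks a treatment to shorten an event that is already very brief. Near the lower bound of measurable times, genuine differences are compressed until ordinary variation covers them. Here the control lasts six frames, so an effective hydrolase could easily be scored as useless.

Detecting acceleration calls for slowing the control beforehand. When the prey is Klebsiella, raising harvest density to 2–5 × 10⁶/mL shifts destruction from 3–5 minutes to a half-life near 17, and ingestion appears unaffected. Whether Bacillus behaves likewise has to be checked.

The group should therefore postpone the comparison and test controls at 0.7, 2, 3.5 and 5 × 10⁶/mL. If any density yields a median of 15–20 minutes in normally moving, feeding cells, they should take the lowest such density and grow both lines to match it.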